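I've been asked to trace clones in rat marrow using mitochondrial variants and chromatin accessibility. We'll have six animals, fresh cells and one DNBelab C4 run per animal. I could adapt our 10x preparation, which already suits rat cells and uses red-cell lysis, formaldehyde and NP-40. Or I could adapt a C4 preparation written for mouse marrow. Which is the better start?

One route changes the species, while the other changes the chemistry that receives the fixed cells. A fixative is only known to be acceptable with the reactions it was tested with. Elsewhere, it may leave perfectly good DNA unreadable.

Our 10x recipe would send crosslinked DNA into C4 droplets, where the crosslinks possibly impede PCR. In cell lines, that combination gives under a fifth mitochondrial fragments. If rat marrow follows suit, I'll miss variants and lump distinct clones together.

I'll start from the C4 preparation, making sure that the cells stay whole and are fixed in cold absolute methanol, which doesn't crosslink. That lifts the share to around two thirds in cell lines and improves transcription start site (TSS) enrichment. Mouse marrow gives about half, though I can't assume that for rat.

Washed cells will get 1 mL of precooled methanol for 10 minutes on ice, a cold PBS wash, and 10 minutes on ice in 0.1% NP-40 buffer. Before committing all six animals, I'll split one marrow between the fixatives and compare mitochondrial share and TSS enrichment at matched depth.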